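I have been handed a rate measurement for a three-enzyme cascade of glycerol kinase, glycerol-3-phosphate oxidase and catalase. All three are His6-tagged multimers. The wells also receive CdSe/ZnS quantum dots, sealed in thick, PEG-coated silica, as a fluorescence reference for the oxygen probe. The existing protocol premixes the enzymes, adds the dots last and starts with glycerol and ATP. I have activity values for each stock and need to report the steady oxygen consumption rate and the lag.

Does it matter how I fill the tube? It would if the tags could reach ZnS. Tagged multimers then cross-link the particles, and their order of arrival probably determines their neighbors. In that setting I would add them in pathway order, 10 minutes apart, and try fresh dots before each one. I would also check against a premix, since that benefit is not consistent across labs.

These dots, however, are sealed in silica and covered with PEG. The tags have no zinc surface to bind, so they cannot build clusters. My enzymes will stay in solution whichever goes in first. The existing premix is appropriate, and it will keep the wells consistent.

1. I will calculate enzyme amounts from the stock activities, keeping oxidase and catalase capacity comfortably above the kinase rate.
2. I will make one enzyme mix in magnesium-containing assay buffer, enough for triplicates and controls.
3. I will dispense it, add the oxygen probe and dots, and let every well reach assay temperature for the same time.
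4. I will include wells without glycerol and wells without enzymes to reveal background consumption and drift. Air-saturated and oxygen-free standards will calibrate the signal.
5. I will start the reactions with glycerol and ATP, seal the wells against air and record the ratio of probe to reference fluorescence.
6. I will convert that ratio to oxygen consumed and fit the linear region before oxygen becomes limiting. Its slope gives the rate, and its intercept on the time axis gives the lag.
7. I will repeat with half as much kinase. The rate should roughly halve if the first step is limiting as intended.

Then I can report the mean rate and lag with their spread, as ordinary kinetics of free enzymes. The protocol needs no change.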